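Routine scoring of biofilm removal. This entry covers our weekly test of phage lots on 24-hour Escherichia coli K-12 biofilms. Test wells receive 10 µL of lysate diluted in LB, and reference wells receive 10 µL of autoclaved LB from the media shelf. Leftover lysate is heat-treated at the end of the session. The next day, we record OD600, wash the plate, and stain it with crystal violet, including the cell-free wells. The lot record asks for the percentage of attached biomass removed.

1. Confirm the reference on the plate map. Heat-inactivated lysate can encourage biofilm and so overstate removal when used as the reference. Not every lab sees this, so compare it with LB if you ever adopt it. Our reference wells get only LB, in a matching volume, and the ordinary calculation applies.

2. Subtract the average cell-free reading from all stain readings, because the plate retains some dye without any bacteria.

3. Average the test wells and the reference wells separately within each experiment, because overall staining shifts from day to day.

4. Compute removal as 100 × (1 − test/reference). The reference shows how much biomass would have been present without the lysate, so no adjustment is needed.

5. Keep any negative values and review their OD600 readings, since attachment can rise even while phage kills suspended cells.

6. Enter the mean and spread across independent experiments, along with the exposure time, because established biofilms may take many hours to decline.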